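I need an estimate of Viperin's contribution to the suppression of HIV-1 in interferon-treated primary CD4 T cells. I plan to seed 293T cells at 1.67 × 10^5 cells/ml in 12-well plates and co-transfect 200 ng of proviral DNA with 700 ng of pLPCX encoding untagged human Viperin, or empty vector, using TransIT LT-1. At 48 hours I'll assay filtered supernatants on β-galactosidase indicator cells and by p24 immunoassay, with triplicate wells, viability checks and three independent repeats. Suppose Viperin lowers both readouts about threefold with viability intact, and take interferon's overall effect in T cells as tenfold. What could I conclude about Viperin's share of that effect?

I'm tempted to divide log 3 by log 10 and get about half, but that assumes Viperin also acts threefold in interferon-treated T cells, independently of other restrictions.

Co-transfection works well in 293T cells because they take up abundant DNA and express it strongly. Here, 700 ng of a CMV-driven construct could produce far more Viperin than interferon induces in CD4 cells. Viperin's effects also depend on lipid and nucleotide metabolism, which differ between these cells. If its endogenous effect were only 1.2-fold, its logarithmic share would fall to about 8%, and a discrepancy that large is entirely plausible.

Transfection also bypasses entry, reverse transcription and integration, whereas the tenfold effect may include those steps and several replication rounds. The two numbers therefore measure different things.

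I could conclude that overexpressed Viperin reduces particle output from 293T cells about threefold, with little change in infectivity per particle, but its share in T cells remains undetermined and could be zero. To estimate it, I would knock out RSAD2 in primary CD4 cells and infect knockout and control cells with and without interferon. Suppression falling from tenfold to roughly threefold would support half on a log scale, while unchanged suppression would indicate no unique contribution.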